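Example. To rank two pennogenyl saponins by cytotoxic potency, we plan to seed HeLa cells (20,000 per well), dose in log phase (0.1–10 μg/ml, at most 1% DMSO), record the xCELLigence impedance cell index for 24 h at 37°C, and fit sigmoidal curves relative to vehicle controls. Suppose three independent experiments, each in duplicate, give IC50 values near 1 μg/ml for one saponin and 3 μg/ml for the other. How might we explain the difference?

Your vehicle controls account for growth and solvent, but they don't share any saponin-induced change in cell shape. Impedance falls when living cells round up or loosen, so both IC50 values could sit below those for actual killing. Would that error cancel between the compounds? To create your gap, one would have to loosen cells at about a third of its lethal concentration while the other did not. That is unlikely for close relatives with the same aglycone, whose effects on adhesion over 24 hours should largely accompany membrane damage and death.

The compounds also differ in molecular weight, so equal masses aren't equal molar doses. However, an extra sugar changes the mass by only roughly 15–20%, far short of threefold.

I would read this as a real potency difference, with the first saponin about three times as potent against HeLa under these conditions. The likeliest explanation is the sugar chain, since the number, identity and linkage of its residues affect interaction with membrane cholesterol, uptake and the triggering of cell death. Your curves won't distinguish those mechanisms, but they support the ranking. Report the values as 24-hour cell-index IC50s, ideally in molar units too.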